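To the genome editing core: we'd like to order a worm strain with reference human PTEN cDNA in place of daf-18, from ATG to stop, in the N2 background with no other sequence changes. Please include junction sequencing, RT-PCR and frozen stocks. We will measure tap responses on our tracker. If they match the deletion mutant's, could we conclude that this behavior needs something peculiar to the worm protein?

Thanks for the request. That conclusion assumes that exchanging coding sequences changes only which protein is made. It can also change how much is made, and neither DNA nor RNA checks establish that the amount is adequate. A failure of supply can then be mistaken for a difference between species.

As ordered, your strain would express PTEN with the daf-18 promoter and 3′ UTR. Expect it to pass both checks and still fail to rescue tap responses, possibly through insufficient protein. You would be crediting the worm protein with a unique role that human PTEN can at least partly fill, even at single copy.

We recommend the construct known to move tap responses toward wild type. After the native promoter, we would insert GFP::T2A, PTEN in frame with its own stop codon, and the unc-54 3′ UTR. The loxP-flanked neomycin and pharyngeal GFP cassette would stay downstream, as nobody has isolated which feature is responsible. Please also order a matched null, made with the same guide and arms, and track both strains alongside N2 on the same day.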